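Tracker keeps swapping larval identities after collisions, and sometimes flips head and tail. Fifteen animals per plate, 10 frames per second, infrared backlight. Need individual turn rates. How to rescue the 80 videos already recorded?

You can probably rescue them by cutting tracks at collisions and measuring turns in the clean fragments. Turn rate only needs identity to hold within a fragment, unless you want one value per larva for the whole recording.

1. Retrack with a median background subtraction, saving outlines and midlines. Flag collisions wherever blob area exceeds about 1.5 times a single larva's or two tracks converge.
2. Discard those frames plus about two seconds either side, since contact provokes turns. Keep fragments longer than roughly 20 seconds.
3. Assign head and tail per fragment. Larvae mostly crawl forwards, so the head leads during runs and sweeps more during pauses. Propagate that by endpoint proximity, reassessing after tight curls.
4. Detect turns from body bend plus heading change, starting around 30 degrees. Ten frames per second is enough.
5. Divide turns by usable time, and treat plates as replicates, since fragments aren't independent animals.

Hand-score three videos before batching the rest. Also compare discarded time between groups, because unequal collision rates can bias the result.

If you need whole-recording identities, try TRex or idtracker.ai on one video, though larvae look alike and may defeat both. The fallback is joining fragments by position, heading and size, then reviewing each collision manually. For future recordings, five larvae per plate will greatly reduce collisions.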